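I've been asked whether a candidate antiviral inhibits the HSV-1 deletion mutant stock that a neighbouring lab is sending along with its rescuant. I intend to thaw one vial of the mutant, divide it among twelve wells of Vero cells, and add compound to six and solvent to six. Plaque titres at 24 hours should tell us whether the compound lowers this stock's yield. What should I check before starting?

I should confirm the deletion by PCR, so that I know I have the intended vial. Whole-genome sequencing would matter if I were comparing the mutant with its rescuant and blaming the gene, since such pairs can differ by about a dozen protein-altering mutations away from the target. Here, though, all twelve wells get virus from one vial. Any extra mutations sit on both sides of the comparison, and my claim concerns only this stock. The target check is enough, so I'll run the plate and compare treated with solvent titres.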